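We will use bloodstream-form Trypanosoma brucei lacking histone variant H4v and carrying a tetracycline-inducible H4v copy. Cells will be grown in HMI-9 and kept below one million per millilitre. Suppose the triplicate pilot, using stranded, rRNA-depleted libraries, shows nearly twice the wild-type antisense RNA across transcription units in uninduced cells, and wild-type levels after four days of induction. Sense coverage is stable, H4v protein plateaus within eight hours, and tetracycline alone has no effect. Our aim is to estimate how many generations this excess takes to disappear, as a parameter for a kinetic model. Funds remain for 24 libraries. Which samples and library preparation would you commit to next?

The pilot gives me two endpoints, a nearly twofold excess and full recovery by four days. Bloodstream forms double roughly every six to eight hours, so that interval spans about twelve to sixteen generations, and the decline could lie almost anywhere within it.

If restored H4v acts quickly and the antisense RNA is unstable, much of the excess could vanish as the protein accumulates. If recovery depends on replication, the excess might halve each generation and be hard to detect after a day or so. Daily sampling would miss either curve, so I want dense early points with a thinner tail for slower recovery.

Poly(A) selection is the tempting economy for a time course, but it suits mature messenger RNA. In trypanosomes, polyadenylation is coupled to trans-splicing, and antisense transcripts may be processed inefficiently. The pilot doesn't show that this excess carries tails. Selection could therefore lose the signal or follow a subset with different kinetics, so I see no reason to switch.

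Other worries seem smaller. Stable sense coverage gives me an internal reference, making spike-ins unnecessary. Tetracycline alone does nothing, so it needs no series of its own, and the density limit should prevent crowding effects. Leaky expression might reduce the starting excess, but a measurable one remains. Since four days already matches wild type, that point can anchor the floor. With such a small amplitude, I would keep triplicates rather than buy more time points.

I would commit to three independent cultures, each sampled at 0, 4, 8, 12, 18, 28, 48 and 96 hours after induction, using the pilot's stranded, rRNA-depleted preparation for all 24 libraries. I would fit the antisense-to-sense ratio, allowing a lag for protein accumulation, and report the generations needed to lose half and ninety percent of the excess. My one precaution is to count cells at every harvest and dilution, so that generations are measured. I am fairly confident this will bracket the decline, though the halfway point will be much better determined than the tail.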